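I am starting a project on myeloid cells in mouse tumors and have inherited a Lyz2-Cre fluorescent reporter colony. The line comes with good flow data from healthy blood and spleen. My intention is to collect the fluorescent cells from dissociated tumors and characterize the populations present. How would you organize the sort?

Sort by surface markers if you want whole populations. Reporter labeling can be much poorer in tumors than in healthy blood or spleen, even with homozygous Cre. For mammary tumors with ROSA26-EYFP, anticipate missing four fifths of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells. Lung neutrophils fare better, and almost all alveolar macrophages should glow, making them your positive control.

Evidence is limited and mixed, so measure your own system. At your endpoint, gate each population in tumor, lung and blood, then score fluorescence against a Cre-negative tumor-bearing control.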